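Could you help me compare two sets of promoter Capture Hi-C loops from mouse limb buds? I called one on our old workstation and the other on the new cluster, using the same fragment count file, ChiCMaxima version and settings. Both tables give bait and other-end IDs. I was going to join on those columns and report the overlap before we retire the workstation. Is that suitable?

Yes, use the exact join. It becomes misleading when loops are called separately from independent libraries, because sparse sampling moves peaks between nearby fragments. Good replicates may then agree on under 10% of calls with ChiCMaxima, or about half with GOTHiC, without that ranking loop quality. Matching within roughly 20 kb can help there at the cost of resolution, although labs' results differ and you would need to check your own nearest-call distances.

Your runs both read the same count file. Nothing was sampled again, so the calls should be identical.

1. Confirm that both installations use the same fragment map and that each pair appears once per table.
2. Make a full outer join on bait and other-end ID.
3. Report shared pairs divided by all distinct pairs, expecting 100%.
4. Investigate any unmatched row by comparing input checksums, dependency versions and logs.

Count even a one-fragment shift as a discrepancy. Accepting nearby matches could hide an indexing error, which is just what this comparison should catch.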